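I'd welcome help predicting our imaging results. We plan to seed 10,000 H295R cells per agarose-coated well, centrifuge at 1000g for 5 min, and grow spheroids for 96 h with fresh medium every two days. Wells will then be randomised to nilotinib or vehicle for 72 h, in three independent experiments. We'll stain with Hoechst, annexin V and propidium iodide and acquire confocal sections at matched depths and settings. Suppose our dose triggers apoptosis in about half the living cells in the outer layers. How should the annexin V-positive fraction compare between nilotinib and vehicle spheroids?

I start with phosphatidylserine, which a cell exposes as it enters apoptosis. Over 72 hours, some affected cells will remain annexin V-positive with intact membranes, while others will become leaky and also take up propidium iodide. Both still bind annexin V, so I would count both.

Could that signal come from cells that died before dosing? Five minutes at 1000g is a routine way to start spheroids and should kill very few. Ten thousand cells should form an aggregate roughly 300 to 500 µm across, so some central starvation is possible by day seven, even with feeding. However, randomisation puts any pre-existing core into both groups, and matched depths compare like with like. To hide the drug effect, background death would have to involve most of the imaged cells, whereas confocal imaging mainly samples the well-fed outer layers.

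Next, the dying cell has to stay in place until it is imaged. Some will fragment or be shed during medium changes and staining, which would shrink the measured difference. Nearly all would have to disappear to erase it, and that seems unlikely in a cohesive aggregate with no professional phagocytes.

Finally, the probe has to reach the cell. Annexin V is a protein of about 36 kDa and penetrates less readily than the small dyes, so deep cells may be undercounted. The apoptosis in question is near the surface, though, where staining in the usual calcium-containing buffer and light collection both work best.

I expect a clearly higher annexin V-positive fraction with nilotinib, especially in the outer layers. As a rough illustration, a vehicle background of 10% there would rise towards 55%, or somewhat less after shedding. Sections that include the core should show a smaller difference in the same direction.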